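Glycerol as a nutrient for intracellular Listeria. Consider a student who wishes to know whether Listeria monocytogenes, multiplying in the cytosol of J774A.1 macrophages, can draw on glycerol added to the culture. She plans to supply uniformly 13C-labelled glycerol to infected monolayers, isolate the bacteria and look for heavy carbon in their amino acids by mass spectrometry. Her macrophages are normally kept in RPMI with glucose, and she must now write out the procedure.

Exclude glucose from the medium for the whole labelling period. Merely lowering it is an attractive compromise, because a small amount keeps J774A.1 cells healthy for days and complete replacement harms them. However, 15 mM labelled glycerol supplied with only 2.5 mM glucose produces no label in the amino acids of either the host or the bacteria. The same bacteria do use glycerol when the medium has no glucose.

The reason has not been established. Glucose might hinder glycerol's entry into the macrophage, or its unlabelled carbon might overwhelm the tracer. An unlabelled sample means only that little of the added glycerol reached protein, and it leaves open whether the bacteria consume glycerol made by the host.

The working procedure keeps the deprivation short.

1. Grow the macrophages for three days in their glucose-containing medium.
2. Immediately before adding bacteria, rinse away that medium and replace it with glucose-free RPMI containing 20 mM [U-13C3]glycerol. Prepare an unlabelled culture as a baseline.
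3. Infect, and keep glucose out for the next six hours. Remember that the inoculum, washes and ordinary serum can all carry it back in.
4. Monitor host viability during this time, since six hours is a working interval with no assurance of safety.
5. Harvest, separate the bacteria from the host material, and hydrolyse the protein of each fraction on its own.
6. Measure 13C excess over the baseline in the amino acids, including alanine and aspartate.

This procedure gives unmistakable labelling, with bacterial alanine at roughly 10% excess and host alanine far lower. That expectation comes from practical use, without a matched glucose-containing comparison behind it.

The conclusion must name the conditions, because cells denied glucose may depend on glycerol more than they ordinarily would. When the bacterial fraction is labelled and the monolayer remains viable, report that Listeria uses supplied glycerol in glucose-deprived J774A.1 cells.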